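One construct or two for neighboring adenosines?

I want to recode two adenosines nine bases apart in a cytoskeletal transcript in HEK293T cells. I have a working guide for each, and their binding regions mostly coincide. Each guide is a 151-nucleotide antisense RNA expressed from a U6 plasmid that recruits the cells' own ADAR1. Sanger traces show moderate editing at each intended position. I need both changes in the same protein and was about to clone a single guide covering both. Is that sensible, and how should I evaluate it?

**Best answer**

Yes, go ahead with the single guide.

Redesign is often needless when people use short, chemically stabilized guides with SNAP-ADAR. Those appear to leave soon after editing, so two overlapping guides can simply be tried in one transfection. Yours are long, continuously expressed RNAs that recruit endogenous ADAR1. They work by forming an extended, stable duplex that the enzyme recognizes, and you have no grounds to count on rapid exchange between them. Both adenosines already lie within one such duplex, which makes a dual-site guide the natural choice.

1. Start from the better of your two guides, keeping its length and promoter. Keep both targets well inside the paired region.
2. Place a cytidine opposite each target adenosine, since that mismatch favors editing. Remove any feature you previously added to suppress editing at the second position.
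3. Transfect the new construct, each original construct and a non-targeting control into separate wells, using equal amounts of plasmid.
4. Harvest at the time that worked for the original guides. Treat the RNA with DNase, reverse-transcribe it, and amplify with primers outside the guide's binding region.
5. Calculate G/(A+G) from the Sanger peak heights at both positions and compare with the original guides. A second mismatch can change editing at the first site, so confirm both.
6. Inspect the other adenosines across the duplex, because long guides can cause bystander edits that also change the protein.
7. Sequence individual amplicons and count those with both intended edits and no unwanted coding changes. Bulk yields p and q only place the doubly edited fraction between max(0, p+q−1) and min(p, q).

If one position edits poorly, shift the guide's window and test again. Once enough transcripts carry both changes, allow time for the existing protein to turn over and proceed to your functional assay.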